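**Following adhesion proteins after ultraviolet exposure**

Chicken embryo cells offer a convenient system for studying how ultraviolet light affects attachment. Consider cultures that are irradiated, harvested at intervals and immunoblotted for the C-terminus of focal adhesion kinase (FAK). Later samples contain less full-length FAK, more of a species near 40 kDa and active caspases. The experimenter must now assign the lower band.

Test whether the lower band appears without full-length FAK before calling it a fragment. Disrupt an upstream FAK exon, preserve the internal transcription unit, confirm FAK's absence and repeat the irradiation. A band that still accumulates cannot derive from FAK.

This control matters because DNA damage can induce FRNK, an independently transcribed protein sharing FAK's C-terminus. Its synthesis, coinciding with separate FAK loss, imitates proteolysis even when caspases are active. Induction varies among cells and genuine cleavage also occurs, so establish the band's origin in these cultures before mapping any sites.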